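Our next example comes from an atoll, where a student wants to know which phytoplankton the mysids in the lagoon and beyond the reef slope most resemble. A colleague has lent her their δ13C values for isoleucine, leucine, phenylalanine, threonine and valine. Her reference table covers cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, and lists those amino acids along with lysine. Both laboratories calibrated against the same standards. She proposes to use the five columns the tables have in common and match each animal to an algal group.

Isoleucine is on her list, and that is the first thing an isotope ecologist would look for. Trimming a reference table causes trouble when it removes the measurement that tells two sources apart. For diatoms and prasinophytes, that measurement is isoleucine, and without it they can collapse into one cloud. She is missing only lysine. Lysine helps, but the four groups can be expected to separate without it. Her proposal is sound, so let us carry it out.

First, she removes lysine from the reference table. For every culture and every mysid, she averages the five remaining values and subtracts that average from each. She starts from the raw numbers, so that both tables are centred over the same amino acids.

Second, she drops any one centred column. The five sum to zero, so four contain all the information.

Third, she fits a linear discriminant analysis to the cultures and validates it in the ordinary way, leaving out each culture in turn and predicting its group. She reads the confusion matrix pair by pair, alongside the one for all six amino acids, centred over six. Our expectation about lysine comes from a single library, and this routine step gives her an error rate of her own to report.

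Fourth, she applies the five-amino-acid model to the mysids and looks at each animal's distance from the clusters. A classifier always returns one of the names it was taught, and hers was never taught cyanobacteria, so distant animals should be flagged.

Finally, she compares the assignments inside and outside the lagoon, reading them as resemblance to the cultures and making no claim about fractions of the diet. She has no reason to rerun tissue or combine sources. The five shared columns will do the job.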